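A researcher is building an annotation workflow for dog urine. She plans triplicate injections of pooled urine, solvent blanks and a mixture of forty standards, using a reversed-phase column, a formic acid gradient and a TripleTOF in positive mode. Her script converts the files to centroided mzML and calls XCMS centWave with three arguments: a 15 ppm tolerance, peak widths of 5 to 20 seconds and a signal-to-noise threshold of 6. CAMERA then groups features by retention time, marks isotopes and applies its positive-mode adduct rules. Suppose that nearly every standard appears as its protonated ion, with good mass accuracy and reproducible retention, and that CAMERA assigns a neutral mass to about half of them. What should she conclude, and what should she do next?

Finding nearly every protonated standard at the right mass and a steady retention time argues against poor calibration, failed conversion or badly chosen peak widths. The gap arises because CAMERA needs at least two related ion forms, such as protonated and sodiated molecules, to infer a neutral mass. A compound that gives only its protonated ion and isotopes stays unassigned. With formic acid favouring protonation, a yield of one half could simply reflect the chemistry.

That reading assumes, however, that every ion reaching the detector also reaches CAMERA. Each standard may divide among a strong protonated ion and much weaker sodium, potassium, ammonium or water-loss forms, all of which must survive peak picking. Because the script sets only three arguments, centWave also applies its default prefilter, discarding traces without at least three scans at an intensity of 100. TripleTOF intensities can be numerically low, depending on the conversion, so real companion ions may disappear before the signal-to-noise test is applied. The strong protonated peaks would pass, making the processing look sound. This is a plausible risk, though the results so far cannot establish it, and it would matter more for dilute urine metabolites. Faulty retention grouping is less likely, since ions formed from one molecule in the source coelute, and loosening the adduct rules could not recover peaks already discarded.

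She should conclude that the chromatography and mass measurement work, while leaving the annotation rate uninterpreted for now. Her next step is to extract raw ion chromatograms for the expected companions of the unassigned standards and compare them with the XCMS table. If coeluting peaks are present but unlisted, she should reprocess with a lower prefilter, starting near three scans at 10 and judging the added features against her blanks and triplicates. If they are absent from the raw data too, she can keep the settings and proceed to the urine.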